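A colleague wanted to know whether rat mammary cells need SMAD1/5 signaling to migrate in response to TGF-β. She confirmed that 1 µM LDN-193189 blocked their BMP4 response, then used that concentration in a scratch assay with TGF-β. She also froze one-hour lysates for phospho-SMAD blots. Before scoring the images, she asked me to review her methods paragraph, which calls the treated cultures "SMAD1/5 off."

Her control does not justify that label. With TGF-β as the stimulus, expect some phospho-SMAD1/5 to survive a dose that eliminates the BMP response, perhaps because drug-bound ACVR1 still holds the substrate within reach of TGFBR1. Continued migration could then be misread as independence from SMAD1/5. She should repeat the assay with 0.125–0.25 µM SB-431542 on top of the LDN-193189, since SMAD1/5 phosphorylation yields to mild TGFBR1 inhibition more readily than SMAD2 phosphorylation does. Rat cells need their own titration, with blots confirming baseline phospho-SMAD1/5 and largely preserved phospho-SMAD2.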